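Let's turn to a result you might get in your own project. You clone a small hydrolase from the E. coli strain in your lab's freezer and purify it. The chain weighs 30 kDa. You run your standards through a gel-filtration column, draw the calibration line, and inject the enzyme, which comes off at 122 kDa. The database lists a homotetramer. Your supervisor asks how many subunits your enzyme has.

You want to say four. But a 180 kDa hexamer reading a third low would give you the same peak. The column sorts by hydrodynamic size and dilutes as it goes, so compact or dissociating assemblies look light, and elongated ones look heavy. No fixed correction will rescue you.

And whose protein is in that database? Strains differ, and one cysteine can be enough to change the assembly. We have little evidence on how often that happens, so check your own case. Align your sequence with the published one, and run SDS-PAGE with and without reductant. If you find disulfide-linked dimers, compare native masses with and without DTT.

Now weigh the species themselves, preferably in two ways. Use native mass spectrometry across roughly 0.2 to 40 micromolar, and mass photometry near 100 nanomolar, remembering that it may miss your monomer. Vary the time after dilution too. If the proportions move, you have an equilibrium. You may well find only tetramers, but until you have looked, tell your supervisor, "Apparent mass 122 kilodaltons, stoichiometry provisional."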